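Warming chambers are meant to hold mice at a steady fever temperature. Yet the setting that suits the common C57BL/6J strain overheats C58/J mice, even though they are cooler at rest. Their hyperactivity may add heat.

Microscopists meet a similar surprise when they set laser power from the brightness of purified proteins. In zebrafish embryos, monomeric StayGold proteins fall short of that promise for unknown reasons, leaving images underexposed. Each calibration quietly describes the material on which it was made.

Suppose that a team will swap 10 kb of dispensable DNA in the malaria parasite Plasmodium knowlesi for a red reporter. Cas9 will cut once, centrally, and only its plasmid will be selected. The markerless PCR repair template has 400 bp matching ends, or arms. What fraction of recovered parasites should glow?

The obvious answer, almost none, rests on experience in other species. Forecasts carried across such a boundary lean toward where they began. Those species, like the standard mouse or purified protein, are the wrong reference, and could persuade the team to abandon a workable design.

They should expect very roughly one in seven, with wide variation and limited evidence behind it. Plasmodium lacks the usual machinery for rejoining broken DNA, so cut parasites probably use the template or die. The edited share falls only gradually with distance, and longer arms restore much of it. Before adding a second cut, the team should extend both arms to 800 bp, which should bring the share to about half.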